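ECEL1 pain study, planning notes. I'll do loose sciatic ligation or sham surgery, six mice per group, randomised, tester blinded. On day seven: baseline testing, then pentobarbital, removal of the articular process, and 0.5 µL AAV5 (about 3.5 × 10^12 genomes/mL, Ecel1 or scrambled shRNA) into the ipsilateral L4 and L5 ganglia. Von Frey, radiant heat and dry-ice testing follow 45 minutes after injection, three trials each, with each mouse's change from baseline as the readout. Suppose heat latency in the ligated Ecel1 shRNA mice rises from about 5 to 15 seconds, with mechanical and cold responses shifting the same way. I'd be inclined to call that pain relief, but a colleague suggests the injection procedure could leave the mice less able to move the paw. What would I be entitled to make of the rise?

For the rise to reflect Ecel1 knockdown, the virus must enter neurons, reach the nucleus, uncoat and express the shRNA, and the existing ECEL1 protein must then turn over. That takes days at least, and usually two to four weeks for a useful effect. At 45 minutes there will be no knockdown.

Could the mice simply be less able to respond, as my colleague suggests? All three tests depend on an alert animal withdrawing its paw. An anaesthetic dose of pentobarbital leaves a mouse sedated for roughly an hour or more, and often cold as well. I'll also just have removed bone and injected fluid into ganglia serving that paw, which can disturb both sensory conduction and limb use. These effects are easily large enough to triple a latency, and they would shift heat, cold and mechanical responses together, so agreement between tests gives no reassurance. Because baseline comes before anaesthesia, each mouse's change includes all of them.

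The scrambled shRNA mice share the procedure, so I expect a similar rise in them, and blunted responses in the shams too. Any gap between the two vectors this early would point to variation in anaesthetic depth, surgical damage or the preparations themselves.

I'll move testing to about three to four weeks after injection, checking that ligated scrambled controls are still hypersensitive then. Alternatively, I could inject three weeks before ligation, although that would test prevention. Either way, I'll check gait and rotarod performance, confirm knockdown in the ganglia, and make Ecel1 versus scrambled shRNA in ligated mice the main comparison.

A rise from 5 to 15 seconds on the present schedule would most likely be residual anaesthesia plus the acute effects of surgery. I could not call it pain relief from knockdown, or conclude anything from it about ECEL1.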